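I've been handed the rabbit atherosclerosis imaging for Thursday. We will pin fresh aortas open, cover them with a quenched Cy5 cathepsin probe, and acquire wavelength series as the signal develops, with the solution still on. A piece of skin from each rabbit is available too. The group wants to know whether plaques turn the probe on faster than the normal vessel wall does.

What will be glowing? Besides tissue and reacted probe, I'll have plenty of imperfectly quenched, unreacted probe. If I fit just one Cy5 shape, normal wall will look active. I can't simply subtract frame one, because solution will creep into folds and be consumed. But the unreacted form may have a shifted spectrum, so I should measure it.

I'll first record each aorta, the skin and the bare stage, then leave the settings alone. Freshly dosed skin gives me Intact. Plaque might react too quickly for that, but at its peak it gives me Activated. Both need their own tissue's autofluorescence taken out.

Then I'll run a nonnegative fit at every time point: I = a·Activated + u·Intact + b·Tissue + s·Stage. Only a goes into my curves, summed by region, corrected for its pre-probe value and divided by area.

I want to see skin remain in the intact channel and an inhibitor hold plaque down. I don't know how much accuracy this buys, so I'll rerun without Intact to see what changes. If the two weights trade off wildly, I'll use one dye spectrum with baseline subtraction and rely on the inhibitor control.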